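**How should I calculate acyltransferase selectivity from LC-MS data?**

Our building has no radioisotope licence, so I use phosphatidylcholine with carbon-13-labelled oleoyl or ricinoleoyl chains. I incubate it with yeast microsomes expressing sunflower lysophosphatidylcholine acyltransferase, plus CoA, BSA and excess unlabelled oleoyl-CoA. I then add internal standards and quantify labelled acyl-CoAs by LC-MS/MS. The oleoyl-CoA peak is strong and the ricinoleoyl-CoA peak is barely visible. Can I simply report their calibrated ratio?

**Best answer:** No, because the missing product was probably hydrolysed during incubation, which standards added afterwards cannot correct. The yeast's thioesterases work around five times faster on ricinoleoyl-CoA than on oleoyl-CoA without BSA. Your BSA widens that gap by protecting oleoyl-CoA, and the unlabelled pool offers no rescue. Changing the detector changes none of this, and your ratio may be backwards.

Extract with acetic acid and chloroform/methanol. Quantify labelled free ricinoleic and oleic acids in the chloroform layer, each with its own calibration. Measure the labelled acyl-CoAs from the aqueous layer together with the denatured BSA, which retains most of them. Do not saponify the chloroform layer, or unreacted substrate will swamp the signal.

For each chain, transfer is nmol labelled acyl-CoA plus nmol labelled free acid, minus the same sum for empty-vector microsomes. Compare those totals.

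Also include a reaction with the CoA scavenger DTNB (dithionitrobenzoic acid) in excess over free thiols. Near-complete loss of both products supports transfer through CoA over phospholipase cleavage. Just omitting CoA is inadequate, since your unlabelled ester regenerates it.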